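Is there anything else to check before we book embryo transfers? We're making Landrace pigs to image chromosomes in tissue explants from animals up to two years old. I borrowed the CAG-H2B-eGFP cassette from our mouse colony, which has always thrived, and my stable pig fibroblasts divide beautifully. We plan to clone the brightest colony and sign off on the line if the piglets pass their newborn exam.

I'd change the construct first. Despite healthy mice, cells and newborns, CAG-H2B-eGFP pigs can develop lameness, tremor and ataxia at three to five months, badly enough to need euthanasia. Overexpression is the likely culprit, although that isn't proven, so don't chase brightness.

Instead, knock IRES-H2B-eGFP into the 3′ untranslated region of one ACTB allele, adding no promoter and leaving the stop codon and native polyadenylation signal intact. Nuclei will be roughly half as bright, plenty for chromosome imaging, and this design yields healthy, fertile pigs. Still watch their gait well past five months.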